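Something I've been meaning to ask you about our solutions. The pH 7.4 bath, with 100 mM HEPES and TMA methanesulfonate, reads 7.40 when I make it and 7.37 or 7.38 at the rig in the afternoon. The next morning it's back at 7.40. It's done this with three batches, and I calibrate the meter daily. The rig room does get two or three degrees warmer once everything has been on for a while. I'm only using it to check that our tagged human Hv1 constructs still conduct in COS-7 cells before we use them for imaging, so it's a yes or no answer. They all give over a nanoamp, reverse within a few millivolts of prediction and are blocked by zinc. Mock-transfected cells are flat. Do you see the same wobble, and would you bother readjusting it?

I wouldn't readjust it. That wobble is what HEPES should do: its pKa falls by about 0.014 per degree Celsius, so a room that warms by two or three degrees lowers the pH by roughly 0.03 to 0.04, and cooling overnight brings it back. Daily calibration won't remove it, because the meter's temperature compensation corrects the electrode's response, while the solution's pH really does change.

A shift of 0.03 units moves the proton equilibrium potential by less than 2 mV, and your pipette buffer probably drifts in the same direction, cancelling part of that. With over a nanoamp, reversal near prediction, zinc block and flat mock cells, you have a clear yes for these constructs.

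Note the temperature on the bottle when you pH the next batch, and go ahead with the imaging.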